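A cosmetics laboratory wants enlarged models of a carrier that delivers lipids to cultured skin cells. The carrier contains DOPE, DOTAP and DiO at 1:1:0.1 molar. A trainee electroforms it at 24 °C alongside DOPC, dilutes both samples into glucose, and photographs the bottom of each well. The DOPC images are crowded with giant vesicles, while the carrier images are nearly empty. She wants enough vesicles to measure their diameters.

**How do the vesicles in such images arise?** Stacked bilayers separate and swell around sucrose solution, and the resulting vesicles sink in glucose.

**Why does this fluid mixture fail?** At about 5 mol%, DiO promotes connections between bilayers from roughly room temperature upward, which probably prevents their separation. Plasma cleaning and stronger fields alone will not rescue it.

**What should she change?** She should swell for three hours at 3 ± 1 °C, where the complete mixture is lamellar, stepping the amplitude above her DOPC setting in successive cold runs.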